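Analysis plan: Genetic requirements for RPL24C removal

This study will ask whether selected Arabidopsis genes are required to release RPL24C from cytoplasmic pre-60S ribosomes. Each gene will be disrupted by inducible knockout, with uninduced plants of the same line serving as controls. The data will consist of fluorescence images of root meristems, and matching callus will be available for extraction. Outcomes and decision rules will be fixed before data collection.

The primary outcome will be mean cytosolic YFP-NOG1-1 intensity minus background, measured about three days after induction with fixed acquisition settings. This factor is normally nucleolar, which we will verify in uninduced roots, and its dependence on RPL24C removal is inferred from yeast.

RPL24C-YFP will not be used to classify knockouts. Its cytosolic level in Arabidopsis is high at rest and decreases when release is prevented. Requiring the increase familiar from yeast and human cells would thus produce false negatives.

Where possible, cells will be selected by loss of a second tag on the targeted protein. Because existing evidence supports only a direction of change, the threshold for a cytosolic gain will be derived from variation among control roots. The ratio (cytosol − background)/(nucleus − background) will be secondary, as nuclear depletion also increases it.

Other maturation defects could affect the reporter, so positive lines will undergo mass spectrometry of cytosolic 60S sucrose-gradient fractions from day-six callus. We will conclude that release is blocked only if RPL24C, NOG1-1 and BUD20 all exceed controls after normalization to total signal.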